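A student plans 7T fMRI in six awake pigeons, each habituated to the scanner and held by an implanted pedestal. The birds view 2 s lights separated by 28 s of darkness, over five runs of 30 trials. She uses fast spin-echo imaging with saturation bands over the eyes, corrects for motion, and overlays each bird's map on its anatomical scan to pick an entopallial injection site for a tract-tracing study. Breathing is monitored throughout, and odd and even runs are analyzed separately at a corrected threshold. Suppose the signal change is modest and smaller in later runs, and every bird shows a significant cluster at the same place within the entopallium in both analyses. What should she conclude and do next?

A cluster that repeats in odd and even runs is unlikely to be noise, although an artifact locked to the light would repeat as well. The main candidate is a small startle at each onset. With the head fixed by a pedestal and motion corrected, however, residual movement should appear mostly at brain edges and sharp tissue boundaries, and vary between animals. It would hardly select the same interior visual nucleus in six birds. Eye movements could cast ghosts into the brain, but the saturation bands suppress the signal that would produce them.

A change in breathing could also follow the light, yet its effects should be widespread or concentrated around large vessels, and the respiratory record is already available to reveal it. A draining vein would matter more, since it could lie in a consistent position and displace the apparent target. Spin-echo imaging at 7T reduces the contribution of large veins, and the cluster lies inside the expected nucleus. The same sequence has little susceptibility distortion, which makes the anatomical overlay credible. Some uncertainty about the exact peak remains, but it is probably small relative to the spread of a tracer injection.

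The modest amplitude is expected from brief stimuli and spin-echo contrast. The later decline could reflect adaptation, drowsiness or physiological drift, and this design cannot distinguish them. None of those would change the injection site, however, and interleaving odd and even runs gives both analyses early and late data.

She should conclude that the lights evoke a reproducible, localized response in the entopallium, without assigning a cause to its decline. She can proceed with the injections as planned, using each bird's own map to set the coordinates.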